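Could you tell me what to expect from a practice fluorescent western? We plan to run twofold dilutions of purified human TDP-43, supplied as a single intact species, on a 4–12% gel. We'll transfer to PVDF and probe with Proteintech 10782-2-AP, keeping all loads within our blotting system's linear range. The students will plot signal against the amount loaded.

Saturation is the usual worry with a dilution series, but your loads stay within the linear range.

You are also letting one detector speak for a protein that can exist in several forms. That goes wrong when a sample holds a form the detector sees poorly, which then seems absent. In cell lysates, this antibody can show full-length TDP-43 yet miss the scarce 35 kDa fragment, for unknown reasons. Labs disagree on this, so people measuring that fragment should start with Abcam ab57105 and check it themselves.

Your tube, however, holds only intact protein, so there is no second form to overlook. Use the polyclonal as planned, take an unsaturated image and subtract local background. Expect one band whose signal roughly halves with each dilution.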